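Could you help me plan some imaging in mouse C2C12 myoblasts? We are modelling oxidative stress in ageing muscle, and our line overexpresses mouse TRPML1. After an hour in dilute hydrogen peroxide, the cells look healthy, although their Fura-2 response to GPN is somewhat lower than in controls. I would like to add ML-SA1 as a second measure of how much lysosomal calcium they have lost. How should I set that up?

Keep GPN as your rough measure of content, and use ML-SA1 to ask whether the channel has become easier to open. Its peak may well rise in your stressed cells.

Oxidants leave TRPML1 opening more often, which lets calcium escape during pretreatment and also speeds release when agonist arrives. Because release scales with channel number × open probability × driving force, stronger gating can outweigh a moderate loss of calcium. This applies to overexpressing lines too.

Choose a submaximal ML-SA1 dose, since saturation can hide an increase. Give ML-SA1 and GPN to separate sister coverslips in Ca²⁺-free buffer with 1 mM EGTA. Subtract baselines, then divide the peroxide peak by the vehicle peak for each probe.

A GPN ratio below one with an ML-SA1 ratio above one suggests a tonically active, sensitized channel. If both fall, depletion is likely, but sensitization remains possible.

The size of any rise in myoblasts needs measuring, and GPN can also mobilize ER calcium. Confirm with whole-endolysosome recordings, where peroxide should increase basal current and cotreatment with 5 mM N-acetylcysteine should largely prevent that.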